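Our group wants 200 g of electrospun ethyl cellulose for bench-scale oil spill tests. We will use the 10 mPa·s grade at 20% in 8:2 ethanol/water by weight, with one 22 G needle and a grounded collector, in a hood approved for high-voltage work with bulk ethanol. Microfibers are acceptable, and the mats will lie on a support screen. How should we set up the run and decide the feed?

Ethanol vapor is the first thing most readers will mention, but your hood already provides for it. The less obvious issue is that you must optimize a rate without knowing the shape of its response. It is natural to picture one peak followed by a lasting decline. When material is being supplied and is drying at the same time, though, there can be a valley with better performance beyond it.

Your valley begins around 10 mL/h, and jetting can remain intermittent through 60. Retreat to the usual 1 mL/h and you will get about 0.2 g/h, which makes your batch a thousand-hour job.

This formulation spins steadily at 100–150 mL/h with no sheath liquid. Although you might expect splatter, you get porous, bead-free microfibers that are more uniform than the slow product and take up more oil. The feed probably beats drying at the tip, and losing ethanol in flight may precipitate the polymer early.

Spin downward at 15 kV across 20 cm, near 25 °C and 40% humidity. Collect for ten minutes each at 1, 10, 30, 60, 100 and 150 mL/h, carrying on through the bad settings and when the cone vanishes into the needle. Vacuum-dry, weigh and check the fibers by electron microscopy. If your pump sustains 150 mL/h and repeat runs give a steady jet and separate, bead-free fibers, use that rate and allow roughly eight hours of spinning.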